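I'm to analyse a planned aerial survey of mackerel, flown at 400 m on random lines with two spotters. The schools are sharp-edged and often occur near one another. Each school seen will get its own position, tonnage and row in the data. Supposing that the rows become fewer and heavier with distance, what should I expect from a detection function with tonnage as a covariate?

Fewer and heavier is also what I'd get if several objects were passing as one. RNA-bearing magnetic beads do that in water, where clumps are sized as single large particles. In surveys, spotters may divide nearby patches and merge remote ones, so that the curve corrects for fish already counted. Flat totals of schools and biomass across distance bands would then call for a strip.

But that requires someone to bundle schools into sightings, and here every school has its own row. Fewer rows therefore means fewer schools seen. I'll fit the function as usual, expecting lower detection for small, distant schools and a density that is rightly above the uncorrected figure.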